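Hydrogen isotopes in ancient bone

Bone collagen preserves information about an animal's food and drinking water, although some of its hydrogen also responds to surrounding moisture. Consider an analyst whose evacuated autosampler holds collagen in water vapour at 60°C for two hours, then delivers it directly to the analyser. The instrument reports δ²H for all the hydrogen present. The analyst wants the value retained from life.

The correction depends on the exchangeable fraction, f, which varies strongly with technique. Under these online conditions it is about 6%, usually within 5–10%. The traditional 17–25% derives mainly from offline procedures, in which re-adsorbed water may be counted as exchangeable hydrogen. Discounting it by half for mild conditions still predicts too much exchange.

To measure f, equilibrate two aliquots with widely separated waters. A 1050‰ gap should leave them about 60–65‰ apart. With a stated fractionation factor α between exchangeable hydrogen and water, calculate:

f = (δheavy aliquot − δlight aliquot) / [α(δheavy water − δlight water)]

δexchangeable = α(δwater + 1000) − 1000

δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f)

Borrowing f is costly. Taking α as 1, collagen at 0‰ that exchanges 6% of its hydrogen with −250‰ water would read −15‰. Correcting with 20% would return about +44‰.

The 6% figure rests on limited evidence, and agreement between laboratories is uneven. Analysts should test it locally, measure every sample, and avoid extending it to other materials or treatments.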